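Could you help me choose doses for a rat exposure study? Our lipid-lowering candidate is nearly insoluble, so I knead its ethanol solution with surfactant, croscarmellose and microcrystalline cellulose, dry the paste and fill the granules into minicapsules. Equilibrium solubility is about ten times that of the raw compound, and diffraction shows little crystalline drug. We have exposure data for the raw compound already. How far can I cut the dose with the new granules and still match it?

Keep the dose unchanged until you know how these granules release it. Your solubility and diffraction results do not guarantee speed. You dried the drug with microcrystalline cellulose (MCC), which can leave release either better or worse than simple blending would.

First, remake the same composition, kneading the solution into the croscarmellose only. Dry it for a day at 40 °C, sieve to 0.3–0.85 mm and add the MCC dry. With ezetimibe, this change is worth roughly a doubling in early release, which additional surfactant does not deliver.

Next, run triplicate dissolution on the new batch, a dry blend and your current granules in the same sieve fraction. Compare the ten-minute values. The recipe's support comes from that single drug and other labs' results are mixed, so let your own ranking pick the batch.

Finally, give the winner and the raw compound at equal doses, and base any reduction on measured exposure. Faster release may lift the peak concentration noticeably while adding little to the area under the curve.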